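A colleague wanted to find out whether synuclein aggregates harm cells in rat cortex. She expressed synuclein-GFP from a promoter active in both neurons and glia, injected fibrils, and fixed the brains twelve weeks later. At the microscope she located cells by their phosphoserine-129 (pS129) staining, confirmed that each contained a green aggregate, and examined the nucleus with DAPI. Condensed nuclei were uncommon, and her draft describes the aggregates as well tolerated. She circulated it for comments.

The conclusion is premature, because searching by pS129 may have bypassed the dying cells. In seeded synuclein-GFP mice, a small minority of inclusions lack this modification, and those are often beside pyknotic nuclei. The evidence comes from one overexpressing mouse line, so she needs to test whether rats behave similarly.

She should select fresh fields with pS129 switched off and identify inclusions as bright, compact or flame-shaped GFP. Unseeded rats expressing the same construct should set the size and intensity limits. After assigning nuclei in z-stacks, she can record condensation and pS129 independently. Comparing each rat's pyknotic fraction across all GFP-defined hosts with the double-positive fraction will show what the original search missed. Anti-GFP staining can exclude autofluorescent debris, while ubiquitin and TUNEL can support aggregation and death, respectively.

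She should also report by host type, using GFAP, NeuN and Iba1 on adjacent sections and keeping marker-negative cells. Astrocytes can far outlive neurons with inclusions, so healthy-looking hosts at twelve weeks may simply be those left after the neurons died.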